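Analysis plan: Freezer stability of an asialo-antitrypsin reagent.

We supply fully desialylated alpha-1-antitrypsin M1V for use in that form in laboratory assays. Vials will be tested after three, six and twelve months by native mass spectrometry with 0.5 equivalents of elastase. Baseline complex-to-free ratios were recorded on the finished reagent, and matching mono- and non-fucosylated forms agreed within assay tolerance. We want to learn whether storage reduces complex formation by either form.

Compare each stored vial directly with the existing baseline, using one reference for each matched pair of glycoforms.

Neuraminidase causes trouble when results are transferred between sialylated and desialylated protein. In M1V, removing sialic acid cancels the advantage associated with core fucose even though the fucose remains, so neither state can stand in for the other. Here, the baseline, the stored vials and the reagent that customers use are all desialylated. No such transfer occurs, and a sialylated comparison group is unnecessary.

At each time point, we will perform three independent incubations with the baseline elastase dose, incubation time and instrument settings. We will identify pairs separated by 146 Da and calculate R = complex intensity/free inhibitor intensity for each member. The primary outcome will be R(stored)/R(baseline), reported with its uncertainty. A decline beyond the predefined assay tolerance will count as reduced complex formation.

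We will also report R(monofucosylated)/R(non-fucosylated), which should stay near one if both forms age alike. Conclusions will apply to the reagent as supplied.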